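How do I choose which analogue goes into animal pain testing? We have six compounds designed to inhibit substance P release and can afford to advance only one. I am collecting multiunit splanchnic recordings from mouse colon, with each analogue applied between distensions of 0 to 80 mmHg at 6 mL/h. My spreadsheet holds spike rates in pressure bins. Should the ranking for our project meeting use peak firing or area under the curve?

Use area, but change the distension before you rank anything. Your ramps last around 100 seconds and have no measurable substance P component. Ranking them would reward noise or unrelated nerve block, and you might discard your best release inhibitor.

Collect the ranking data this way. With 10 µM atropine and 10 µM nifedipine present, infuse at 1 mL/h and obtain two stable responses to 40 mmHg. Assign each colon one analogue, vehicle or 10 µM aprepitant. Keep treatment flowing during one ramp to 120 mmHg, which should take about ten minutes.

Convert each bin to 100 × (rate − resting rate) / (peak increase in the second 40 mmHg ramp). Then calculate each group's percentage reduction in area relative to vehicle.

Expect peptide blockade to remove only about a third, so close rankings may be unreliable. That estimate has little replication, and your aprepitant group checks it. If aprepitant does nothing, do not rank.

Advance an analogue that inhibits the long ramp while leaving compliance and your short ramps unchanged. Inhibiting both ramps suggests altered excitability or transduction.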